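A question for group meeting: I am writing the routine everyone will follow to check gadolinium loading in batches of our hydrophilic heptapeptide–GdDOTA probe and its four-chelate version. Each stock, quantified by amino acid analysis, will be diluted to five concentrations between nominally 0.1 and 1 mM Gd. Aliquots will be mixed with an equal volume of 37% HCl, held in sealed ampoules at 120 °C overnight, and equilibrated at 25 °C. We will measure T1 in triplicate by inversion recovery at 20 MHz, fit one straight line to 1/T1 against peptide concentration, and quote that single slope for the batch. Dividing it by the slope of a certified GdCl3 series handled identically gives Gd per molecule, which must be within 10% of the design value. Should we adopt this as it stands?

Your ratio works if gadolinium relaxes water equally well in the digested probe and in the GdCl3 standard, so I would look at what could still distinguish those tubes. The obvious candidate is the chelate, since intact GdDOTA has a different relaxivity from the free ion and is famously slow to dissociate. But you are holding it in about 6 M HCl at 120 °C overnight, which should release the metal thoroughly. Nor should it rebind on cooling, because the ligand remains protonated in that acid.

Next I would wonder whether the four-chelate version tumbles more slowly or aggregates, bending the line as concentration rises. That could matter for intact probes, but these conditions also hydrolyse the peptide. Both versions end up as the same dissolved gadolinium species, so one slope is appropriate. The remaining amino acids and ligand are at millimolar levels or below, far too dilute to alter viscosity appreciably or compete for the metal at that acidity.

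The acid itself affects relaxivity, but your standards share it, along with the twofold dilution, heating, field and measurement temperature. Sealed ampoules prevent evaporation, and the fitted intercept absorbs the background relaxation. There is no circularity in choosing dilutions by nominal Gd either, because you fit against peptide concentration measured independently by amino acid analysis. Its error, typically a few percent, is compatible with a 10% tolerance.

Any unchelated gadolinium in a stock would be counted too, as it would in any total metal assay. That makes this a measure of average Gd per molecule, which is what you have specified, and nothing you describe suggests such contamination.

I would adopt the routine as it stands, and I am confident that the single slope is a sound measure of loading for both probes.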